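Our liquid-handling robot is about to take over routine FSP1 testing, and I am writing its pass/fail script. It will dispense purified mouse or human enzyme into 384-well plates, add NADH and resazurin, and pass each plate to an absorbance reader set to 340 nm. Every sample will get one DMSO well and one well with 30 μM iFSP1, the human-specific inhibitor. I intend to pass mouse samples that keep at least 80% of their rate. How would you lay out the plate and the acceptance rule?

Replace the 80% cutoff with a comparison against mouse and human dose-response curves dispensed on the same plate. In the NADH/resazurin reaction, iFSP1 inhibits purified FSP1 from both species, with half-inhibition near 13 μM for mouse and 0.3 μM for human. A robot and smaller wells leave that chemistry unchanged, so your draft script would routinely fail sound mouse protein.

Reserve one block of wells for verified mouse enzyme and another for verified human enzyme. Give the references and samples an iFSP1 series spanning both IC50 values, plus vehicle wells, with 0.1% DMSO throughout. Dispense each sample at the same enzyme concentration as its reference.

Program a 10-minute preincubation, add NADH to 500 μM, wait for a steady baseline, and start with 200 μM resazurin. Read every 15 seconds. Have the script take the slope of the first 10 readings, divide by the vehicle slope, and fit against log concentration. Use three independent runs to establish the normal spread, then pass active mouse samples whose curves fall within that spread around the mouse reference.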